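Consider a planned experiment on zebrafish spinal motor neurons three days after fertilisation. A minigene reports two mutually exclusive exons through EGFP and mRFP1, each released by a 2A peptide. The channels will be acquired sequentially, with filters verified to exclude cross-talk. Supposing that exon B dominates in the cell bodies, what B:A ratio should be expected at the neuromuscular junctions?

Bleed-through is the usual worry, but the verified acquisition scheme disposes of it. The weaker assumption is that a value measured in one region can stand for a distant one. A decision made in the nucleus does not ensure that its readout is uniform throughout the cell, and where it varies, changing the sampling site changes the answer.

Larval fly motor neurons show such variation: their terminals favour the dominant exon more than their somata do. The evidence comes from a single gene and the cause is unknown. For fish, a higher B:A ratio at the junctions is thus a reasonable suspicion, of unpredictable size. Assuming equality could lead one to mistake a positional difference for altered splicing.

The junctional ratio must be measured, and later comparisons kept within one compartment. Prepare both colour assignments and image both sites at fixed settings. Calibrate each site as sqrt(R1 × R2), where R1 is red/green with B red and R2 is green/red with B green. For each construct, find the log2 of terminal B:A over somatic B:A, and test it two-sided across animals. Its sign should survive the swap if the shift follows the exon, and reverse if it follows the colour.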